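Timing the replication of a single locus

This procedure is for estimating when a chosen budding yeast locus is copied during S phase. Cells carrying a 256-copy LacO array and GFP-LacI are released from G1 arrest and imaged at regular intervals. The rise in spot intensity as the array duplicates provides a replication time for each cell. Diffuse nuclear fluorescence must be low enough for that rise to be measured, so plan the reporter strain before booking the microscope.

1. Express degron-free GFP-LacI from the weak REV1 promoter. This choice matters most, because it keeps spots bright while lowering the background.

2. Do not darken the nucleus by adding the CLN2 PEST degron. With GFP at the N-terminus of LacI, that fusion yields roughly one-fifteenth of the spot signal at a similar background. The intensity rise you are timing is at most about twofold, and it is easily lost in the noise of a faint spot.

3. Check any inherited degron strain against the stable version, because a dark nucleus says little about signal. Use a few independent transformants with identical tag position, array and settings, and compare cells with equal nuclear background at your low working level. Switch if the stable version is clearly brighter, and keep either if they are alike.

4. Subtract the local background from each spot and take the midpoint of the sustained rise as the replication time. This keeps diffuse fluorescence out of the estimate. Build all new timing strains with the stable REV1 reporter.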